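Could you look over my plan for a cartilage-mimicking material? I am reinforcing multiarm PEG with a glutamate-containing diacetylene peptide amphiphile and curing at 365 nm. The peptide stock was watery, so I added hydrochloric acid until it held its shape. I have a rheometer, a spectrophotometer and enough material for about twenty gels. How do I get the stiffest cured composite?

First choose your pH by measuring polymer formation, beginning with fresh, watery stock at pH 7. Acid can produce a convincing gel that polymerizes less, probably because the reaction requires an orientation that stronger assembly does not ensure. A pipettable liquid can already hold long, reactive fibers, and neither β-sheet spectra nor uncured stiffness reliably predicts the winner.

1. Prepare roughly 5 mM amphiphile in water with no added salt at pH 5, 7 and 9. Take spectra at exposures between 30 seconds and one hour.
2. Rank the samples by absorbance integrated from 400 to 700 nm, then try closer pH values around the leader. A high 640 to 530 nm absorbance ratio indicates ordered blue polymer, though neither number is absolute conversion. If you can, also test variants with one more and one fewer charged residue.
3. Bring every ingredient to the selected pH before combining them. Begin with 50 mM amphiphile in 10% multiarm PEG.
4. Add the cross-linker last. Try a positively charged one with your negative fibers, since it can give severalfold more stiffness even if polymerization slows slightly.
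5. Let the matrix set, cover it with mineral oil and irradiate. Use the time at which your slowest sample's modulus levels off. Budget around 45 minutes with an intense lamp, but check yours.
6. Measure storage modulus before and after exposure at 0.1% strain and 1 Hz, alongside a nonpolymerizing control. Good reinforcement can raise it by tens of times, while the control should barely change.
7. Measure again after a day in your working buffer, because saline can remove most of the stiffness.

The basis for starting at pH 7 is slim, and other molecules, particularly cationic ones, may peak elsewhere. Screen again whenever you change the sequence, salts or lamp.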